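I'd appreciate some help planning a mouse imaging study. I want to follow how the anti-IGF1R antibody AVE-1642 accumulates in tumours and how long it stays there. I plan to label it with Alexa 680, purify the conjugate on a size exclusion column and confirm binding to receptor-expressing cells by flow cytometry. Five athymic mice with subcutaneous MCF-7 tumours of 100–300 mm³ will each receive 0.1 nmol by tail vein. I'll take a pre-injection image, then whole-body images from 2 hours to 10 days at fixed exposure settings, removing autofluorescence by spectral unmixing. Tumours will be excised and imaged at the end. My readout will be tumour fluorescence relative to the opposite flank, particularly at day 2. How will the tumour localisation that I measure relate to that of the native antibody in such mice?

My first question is whether the dye could take the antibody somewhere it would not otherwise go. Some hydrophobic cyanine dyes do accumulate in tumours, but Alexa 680 is sulfonated and hydrophilic, and a few molecules of about 1 kDa each have little influence on a 150 kDa IgG. Size exclusion removes free dye, and any remainder should clear largely before day 2. Heavy labelling could speed liver uptake even with binding preserved on flow cytometry, but at around two dyes per antibody I would expect little change.

Next I ask what differs between the tumour and the opposite flank besides the receptor. The tumour has leakier vessels and poorer drainage, so any IgG will accumulate somewhat, and that does not cancel in the ratio. However, native AVE-1642 experiences the same passive uptake, so it is part of the localisation being measured. It would matter only if I attributed the entire contrast to IGF1R binding, which would need a labelled isotype control or competition with unlabelled antibody.

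I also wonder whether fluorescence continues to represent intact antibody. After internalisation and degradation, dye-bearing fragments can linger in cells, while the flank signal falls as the blood clears. This could make retention look longer towards day 10. At day 2, though, plenty of intact IgG should still be circulating and entering the tumour, so fragments would mostly mark antibody that really was delivered there.

I therefore expect the measured localisation to be a good reflection of the native antibody's at the same dose, about 15 µg. The tumour should be clearly brighter than the flank by day 2, with signal persisting for days and fading gradually. I would go ahead with modest labelling, treat the ratio as a relative measure of uptake, and read the latest images alongside absolute tumour intensity, remembering that they include some degraded antibody.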